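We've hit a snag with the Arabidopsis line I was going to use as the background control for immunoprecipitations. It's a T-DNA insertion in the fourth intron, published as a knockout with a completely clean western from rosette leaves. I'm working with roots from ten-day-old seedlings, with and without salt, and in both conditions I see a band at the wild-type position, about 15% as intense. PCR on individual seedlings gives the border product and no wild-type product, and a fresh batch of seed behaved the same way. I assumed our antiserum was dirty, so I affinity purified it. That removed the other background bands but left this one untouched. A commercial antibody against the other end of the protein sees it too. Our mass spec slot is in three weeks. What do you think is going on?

Your line is most likely a knockdown in roots. An intronic T-DNA can be spliced out with the intron, leaving some normal protein, and leaves may splice it less efficiently or express too little to detect. Two antibodies against opposite ends make cross-reaction unlikely.

This week, run RT-PCR from exon 4 to 5 on mutant and wild-type roots and leaves, and sequence the product. A correct junction in the mutant confirms it. Blot leaves alongside roots too.

I wouldn't use this control, since residual bait will pull down real partners. Use wild-type roots with matched preimmune or nonspecific IgG, ideally adding an IP with the commercial antibody to corroborate hits, and sow now. An exonic insertion or deletion allele is better if you can verify it in roots in time.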